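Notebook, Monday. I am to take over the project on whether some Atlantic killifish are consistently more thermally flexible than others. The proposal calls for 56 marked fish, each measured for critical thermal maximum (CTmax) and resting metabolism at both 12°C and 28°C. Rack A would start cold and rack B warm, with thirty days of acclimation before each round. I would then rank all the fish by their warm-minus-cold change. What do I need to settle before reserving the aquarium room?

The ranking is my worry. Warm-first killifish keep a CTmax about a degree higher after a month of cold, and their cold metabolism is lower, yet the orders are indistinguishable when warm. Rack B would look less flexible in CTmax and somewhat more flexible in metabolism. Equal numbers per rack won't help, as I'd still be partly ranking schedules. My own hunch is that adjusting to cold simply takes more than thirty days.

I need a pilot with spare fish. About 15 will stay cold while 15 matched ones get the warm month, a CTmax trial and thirty cold days. I'll measure them side by side in the cold and calculate a 95% interval for the gap. I judge that 0.3°C would disturb my ranks, so the proposal survives only if the whole interval lies within ±0.3°C.

I doubt it will. Starting everyone cold seems the most promising alternative, with constant-temperature controls to expose time and retest effects. I'll reserve the room for the pilot, then eight weeks cold and four warm.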